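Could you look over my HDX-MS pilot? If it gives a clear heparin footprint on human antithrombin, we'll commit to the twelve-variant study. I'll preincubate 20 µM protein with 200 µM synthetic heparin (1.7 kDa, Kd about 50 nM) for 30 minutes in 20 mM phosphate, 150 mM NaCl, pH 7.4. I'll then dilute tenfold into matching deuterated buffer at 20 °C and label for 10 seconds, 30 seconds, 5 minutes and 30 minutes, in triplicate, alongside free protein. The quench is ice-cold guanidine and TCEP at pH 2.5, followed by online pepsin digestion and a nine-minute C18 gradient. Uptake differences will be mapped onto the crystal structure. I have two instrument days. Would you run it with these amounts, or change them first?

The tenfold dilution is the first place these amounts could fail, since occupancy during labeling is what produces a footprint. It leaves 2 µM antithrombin and 20 µM heparin, of which about 18 µM is free. With a Kd of 50 nM, occupancy is about 99.7%. Heparin affinity depends strongly on salt and could shift in D₂O, but the quoted value is typical of the pentasaccharide near physiological ionic strength, and even tenfold weaker binding would leave about 97% bound. Extra ligand in the labeling buffer would add almost nothing.

The opposite worry is too much heparin. An ordinary quench and digest assumes that the ligand stops mattering in acid, whereas heparin sulfates stay charged at pH 2.5 and can bind positively charged protein and peptides. Long chains can thereby cause aggregation and poor digestion. At 1.7 kDa, however, this ligand is pentasaccharide sized, with little capacity to bridge proteins. It is present at only 34 µg/mL before quenching, and guanidine screens electrostatic binding. Those conditions do not justify lowering the dose or adding a removal step.

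Antithrombin's disulfides and glycans could limit coverage, but TCEP and guanidine address the former, and gaps near glycosylation sites are unlikely to hide a binding site spread across helices A and D and the N-terminal region. Labeling from 10 seconds to 30 minutes should capture protection at this occupancy. Heparin also changes antithrombin's conformation, so some differences may lie away from the contact surface, which affects interpretation but not the amounts.

The design requires 24 labeled injections. Assuming 30 minutes each with washes, that is 12 hours, leaving room for peptide mapping within two days.

Confidence is high for saturation and reasonably high for a clear footprint. Run the pilot with the stated amounts.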